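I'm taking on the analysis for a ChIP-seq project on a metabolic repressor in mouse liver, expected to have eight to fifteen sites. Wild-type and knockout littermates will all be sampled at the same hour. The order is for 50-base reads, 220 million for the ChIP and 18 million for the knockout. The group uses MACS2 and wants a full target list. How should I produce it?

Daily rhythms would be the first worry in liver, but the shared collection time takes care of that. The thing to think through is that one side of my comparison has twelve times the data of the other. Weighting observations down and leaving observations out are different operations, and I shouldn't count on a detection method responding equally to both.

Left alone, MACS2 will weight down my ChIP. With a sparsely binding factor, it can then find about half the peaks that it finds in subsets near the control's size. Why is unknown, and it may vary with factor and version. I could hand over half a target list with no sign that anything was missing.

So I'll do the reduction myself, making five random subsets of 22 million reads before deduplication. Each gets called against the knockout at q = 0.05, with the whole library called only for comparison. After estimating fragment length, L, by cross-correlation, I'll call the subsets again using `-p 0.001 --scale-to large --nomodel --extsize L`. I'll keep what consistently passes an irreproducible discovery rate of 0.01 between pairs, and check that it matches the strict lists. Since subsets share their library's artifacts, I'll ask for confirmation in another mouse.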